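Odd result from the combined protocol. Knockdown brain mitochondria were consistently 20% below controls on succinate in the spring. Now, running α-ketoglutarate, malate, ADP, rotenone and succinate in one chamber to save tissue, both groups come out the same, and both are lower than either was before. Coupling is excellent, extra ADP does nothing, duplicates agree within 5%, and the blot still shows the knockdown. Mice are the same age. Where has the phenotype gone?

Most likely the α-ketoglutarate is masking it, probably through oxaloacetate inhibiting complex II. Glutamate removes oxaloacetate by transamination, whereas α-ketoglutarate drives that reaction backwards, so inhibition persists after rotenone. Malate also competes with succinate for uptake. Either could hold both groups at the same low rate despite excellent coupling.

- Split one prep per genotype between the combined protocol and your exact spring conditions. If the 20% gap returns, the protocol is responsible.
- To keep one chamber, drop α-ketoglutarate and use 10 mM glutamate and 0.5 mM malate, then ADP, rotenone and 10 mM succinate. Check that it reproduces the gap, and otherwise run succinate separately with rotenone added first.
- If the spring conditions also fail, make fresh succinate, then measure preactivated complex II activity relative to citrate synthase to look for compensation.

Don't read the current rates as equal capacity or rescale them, since suppression can differ between genotypes.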